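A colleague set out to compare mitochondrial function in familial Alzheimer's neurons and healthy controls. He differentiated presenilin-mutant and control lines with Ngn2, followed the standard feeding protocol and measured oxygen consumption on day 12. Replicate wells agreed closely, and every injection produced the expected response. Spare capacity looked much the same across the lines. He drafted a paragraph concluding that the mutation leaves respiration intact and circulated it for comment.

Repeat the experiment with every line in B-27 minus antioxidants from day 5, and treat that as the main condition. The regular supplement contains catalase, superoxide dismutase, glutathione and vitamin E. These probably relieve the stress that would expose the mutant, so even a technically excellent assay can return a false negative.

The second weakness is stopping at day 12. Even after the medium change, neurons made with Ngn2 alone may show no deficit before day 20. Detection by day 12 is more likely with co-induced miR-9/9* and miR-124.

For the repeat, keep the five-day doxycycline induction. If the microRNAs are added, use a vector lacking the protective protein Bcl-xL. When doxycycline comes off, change to Neurobasal Plus containing the minus-antioxidant B-27 at 2%, CultureOne and GlutaMAX at 1% each, BDNF and GDNF at 20 ng/mL each, dibutyryl-cAMP at 300 µM and laminin-511 E8 at 0.5 µg/mL. Retain ascorbic acid at 200 µM. Feed every third day, and maintain a matching set with complete B-27.

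Run plates at both ages, with 10 mM glucose, 1 mM pyruvate and 2 mM glutamine in the assay medium. Deliver oligomycin at 1 µM, then FCCP optimised near 0.5 µM, then rotenone and antimycin A at 0.5 µM. Take the final rate away from the last baseline for basal respiration, and from the FCCP rate for maximal respiration. Compare maximal divided by basal.

Before interpreting that ratio, rule out unequal survival or development with nuclear counts and maturation markers, and score the proportion of neurons positive for CellROX. If the controls suffer, cut the withdrawal period equally throughout.

The evidence is slim and other laboratories' findings vary, so let the comparison between media show whether this applies here. If a deficit emerges, the revised paragraph should claim only vulnerability under lowered antioxidant support.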